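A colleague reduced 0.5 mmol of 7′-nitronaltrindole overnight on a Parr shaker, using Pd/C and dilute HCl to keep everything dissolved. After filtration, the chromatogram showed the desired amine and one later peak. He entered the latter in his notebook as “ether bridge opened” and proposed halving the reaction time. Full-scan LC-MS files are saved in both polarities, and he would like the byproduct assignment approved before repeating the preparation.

The assignment cannot be approved from a chromatogram alone. Bridge opening adds 2 Da, but these conditions can also produce an amine that is 34 Da heavier because chlorine has replaced hydrogen. This is easy to overlook, since Pd/C and hydrogen often remove aryl chlorine.

He should open the positive-ion spectrum of the later peak. Against the target at 430.21, an ion at 432.23 would support over-reduction. An ion at 464.17, accompanied by 466.17 at roughly one-third the height, would indicate monochlorination. Negative mode is unsuitable for deciding, because an ordinary chloride adduct of the target also gives 464/466.

If chlorine is present, a shorter run leaves its source in the bottle. He should instead repeat the reduction with the free base in an acetic acid system, and purify the existing batch.

The evidence for chlorination is qualitative, and the phenol ring is only the probable site. He can test that by isolating the byproduct and looking for a one-proton NMR singlet replacing the two protons near 6.6–6.7 ppm.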